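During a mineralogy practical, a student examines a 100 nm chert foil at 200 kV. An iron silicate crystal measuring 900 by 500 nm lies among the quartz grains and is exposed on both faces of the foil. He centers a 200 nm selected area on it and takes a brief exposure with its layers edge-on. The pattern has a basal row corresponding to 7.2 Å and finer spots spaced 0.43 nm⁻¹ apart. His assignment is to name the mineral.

1. Under what conditions does the host interfere with identifying an inclusion in chert?

Trouble arises when a small grain has quartz above it, below it or beside it within the aperture. Quartz then dominates the pattern, and overlap adds double-diffraction spots that subtraction cannot remove. The remedy in that case is to irradiate until the quartz becomes amorphous, which happens before greenalite or siderite does, and then record the pattern for indexing.

2. What lies in the beam path here, and how should he proceed?

The crystal reaches both surfaces and extends well beyond the selected area, so he is sampling the iron silicate alone. There are no quartz reflections to erase. He should measure the pattern he already has and keep the beam blanked, as is usual for a sensitive silicate.

3. Which mineral do the measurements indicate?

Using d = 1/|g|, the fine spacing gives 1/0.43 nm, or about 23 Å. That superlattice, combined with the 7.2 Å basal planes, indicates greenalite. The basal row alone would have left related layer silicates open.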